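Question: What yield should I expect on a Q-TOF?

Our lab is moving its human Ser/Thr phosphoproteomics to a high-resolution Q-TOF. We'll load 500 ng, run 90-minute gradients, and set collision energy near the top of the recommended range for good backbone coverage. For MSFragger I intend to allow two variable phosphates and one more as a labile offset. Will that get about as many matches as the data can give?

Best answer: Possibly not, because you are hitting a fragile modification hard while still searching for forms that retain it. When few of those survive, listing them adds little evidence, and probably raises the score cutoff for everything else.

Your two variable phosphates generate those forms, so I suspect you'll undercount and think the new instrument less sensitive than it is. In Orbitrap HCD around NCE 35, offsets alone beat hybrid searches by roughly 15% without labels, even allowing for multiple phosphates. At NCE 25 they about tie. Your energy scale is different, so this needs a direct check.

Search representative runs with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3, always with three phosphates in total and 1% FDR. For 0:3, remove variable phosphate and use labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, with delta mass localization and a −18.01056 fragment remainder. If loss dominates, 0:3 should lead. Compare unique peptides and confidently localized sites as well before adopting it.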